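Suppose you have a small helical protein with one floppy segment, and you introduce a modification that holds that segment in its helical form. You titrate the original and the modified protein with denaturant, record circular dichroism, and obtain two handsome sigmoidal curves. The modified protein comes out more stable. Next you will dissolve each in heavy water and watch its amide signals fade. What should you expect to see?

Most people take the two-state free energy difference and predict that core amides slow by exp(ΔΔG/RT). The flaw is the assumption that everything unfolds together. Your floppy helix contributes ellipticity of its own, and its melting can blend invisibly into the main transition. Strengthen it, and the curve moves even if the core opens nearly as often as before.

So where CD promises severalfold slowing, be ready for hardly any. Regard the promise as a probable ceiling. Put both proteins on one timetable, with most spectra between a quarter of the original's core half-life and three half-lives, and a few afterward. Aim for 5% errors. Record quick spectra at the very beginning too, since the larger changes may lie among fast amides beside your modification.

Now divide intrinsic by observed rates to get protection factors. Under EX2 conditions, RT times the natural logarithm of the modified-to-original ratio gives the gain. Only the best-protected sites speak for global stability.

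This lesson has a narrow experimental basis, so compare the methods yourselves, in matched conditions and after checking for oligomers. For an already stable helix, they may well agree.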